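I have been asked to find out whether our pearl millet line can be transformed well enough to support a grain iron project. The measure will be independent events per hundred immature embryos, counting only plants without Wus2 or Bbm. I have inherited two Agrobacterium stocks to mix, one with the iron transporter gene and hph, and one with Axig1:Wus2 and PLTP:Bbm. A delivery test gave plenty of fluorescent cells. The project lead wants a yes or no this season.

A quick run could label this line untransformable when the fault lies in the vector. The plants I want come from cells that receive no morphogenes, so they depend on WUS protein arriving from next door. Axig1 is weak. It serves a cell that makes its own WUS, but may supply too little for the neighbours, and strong Bbm expression does not appear to compensate.

My first job is therefore to obtain a vector with PLTP driving both Wus2 and Bbm. I will adjust both cultures to OD550 0.7, mix nine parts trait to one part morphogene, and include each alone as a control. After hygromycin selection, I will keep plants that are PCR-positive for the trait and marker and negative for the morphogenes. Junction PCR will separate events from the same embryo. My answer is the number of independent events divided by embryos infected, times 100.

The promoter explanation rests on limited sorghum and maize evidence, so I will try both vectors side by side and measure millet's own rate before promising anything.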